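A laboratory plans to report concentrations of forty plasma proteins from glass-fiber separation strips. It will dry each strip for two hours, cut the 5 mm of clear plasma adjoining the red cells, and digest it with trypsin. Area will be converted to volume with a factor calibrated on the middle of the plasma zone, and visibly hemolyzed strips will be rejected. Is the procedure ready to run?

Notice that the calibration and the measurement draw on different parts of the material. Unless those parts are alike, their difference is attributed to the specimen. Fly geneticists meet this with slow-growing Minute cells, which for unknown reasons occupy more of the wing disc in females: a female-rich sample compared with male-rich controls can mimic rescue.

Here the band beside the red cells is the high-reading group. It can yield nearly twice the protein per area of the rest, where recovery declines only gradually. Concentrations could come out roughly 80% too high. The cause is unestablished, and rejecting hemolyzed strips will not help, because proteins generally follow this pattern.

The procedure needs revising. Map the device in consecutive 5 mm sections and, unless the profile differs, discard the first band and extract one piece from 5 to 20 mm. Calibrate that same window against matched liquid plasma. Finally, normalize shared strip-wide offsets to total protein, retaining raw values for comparisons between people.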